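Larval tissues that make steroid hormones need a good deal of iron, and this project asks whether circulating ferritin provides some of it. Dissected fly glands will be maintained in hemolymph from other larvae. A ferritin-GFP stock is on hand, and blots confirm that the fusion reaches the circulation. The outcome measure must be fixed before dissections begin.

We will score relief of iron starvation, because GFP could miss real delivery. Tags per cage divided by iron atoms per cage is only around 1:1,000, and the fusion may bind poorly.

Recipients will be AGBE-knockdown glands, which lack usable iron yet traffic normally. Delivery means that red autofluorescence and Alas expression both drop below medium-only values. We will credit ferritin, provisionally, only if that response requires iron-fed donors, withstands validated transferrin depletion, and is not mimicked by free iron. Even then, another carrier cannot be ruled out.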